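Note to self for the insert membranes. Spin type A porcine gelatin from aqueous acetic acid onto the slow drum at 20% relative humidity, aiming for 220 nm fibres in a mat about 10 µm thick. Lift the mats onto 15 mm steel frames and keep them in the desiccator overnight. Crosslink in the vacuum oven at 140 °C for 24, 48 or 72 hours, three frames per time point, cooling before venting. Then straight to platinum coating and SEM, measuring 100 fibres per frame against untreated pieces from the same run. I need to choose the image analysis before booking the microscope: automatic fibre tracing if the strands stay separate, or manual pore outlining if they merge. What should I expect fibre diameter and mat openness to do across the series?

The strands will merge only if the gelatin can flow, so the question is whether anything softens it on the way to the microscope. Well-dried gelatin has a glass transition typically near 200 °C, comfortably above your oven setting. Dehydrothermal treatment removes water and forms bonds between chains in the solid, without the swelling that accompanies aqueous or vapour crosslinking.

Water and acetic acid are both plasticisers as well as solvents, so residues could lower that transition. However, you are spinning fine fibres at 20% humidity, desiccating overnight and heating under vacuum. A porous mat only 10 µm thick should lose volatiles quickly, and any acid retained as a salt is unlikely to make it flow. Wet landing on the slow drum could weld some crossings, but those conditions make it unlikely, and it would show in the untreated pieces too.

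The steel frames conduct heat, but cannot take the mat above the oven's working temperature. They also restrain shrinkage, which might strain an edge but should help preserve the pores. Three days of heating may cause yellowing and some chain scission, neither of which implies fusion. Cooling before venting limits oxidation, and the mats never meet liquid water before imaging. Platinum adds a few nanometres to the apparent width, but does so for your untreated pieces as well.

Expect separate fibres and an open mat at 24, 48 and 72 hours, with diameters close to the untreated value, around 220 nm if the spinning hits its target. Slight thinning from water loss is possible, but any trend will probably be lost in the variation between frames, and openness should stay essentially unchanged. I am confident of that for these dry specimens. Book the microscope for automatic fibre tracing.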